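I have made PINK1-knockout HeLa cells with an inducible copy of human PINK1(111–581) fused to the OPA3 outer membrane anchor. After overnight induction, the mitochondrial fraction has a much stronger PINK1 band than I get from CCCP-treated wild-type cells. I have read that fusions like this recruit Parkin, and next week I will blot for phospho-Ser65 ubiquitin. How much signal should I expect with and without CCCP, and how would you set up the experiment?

Expect little or no signal in either condition. Anchored PINK1 can accumulate well without detectably phosphorylating ubiquitin or Parkin, probably because activation requires engagement with the TOM import complex, which your anchor bypasses. Parkin recruitment might reflect high expression or feedback amplification, so it cannot predict your blot.

1. Make a comparison construct with the HSP60 presequence on the same fragment. It travels through TOM and should activate upon depolarization, separating the effect of targeting from that of truncation. Do not substitute PINK1's own residues 1–34, which support import of this fragment but not activation.

2. Confirm that both fusions retain everything from Ile111 onward. Residues 111–135 form a predicted helix that packs against the C-terminal extension, and even slightly shorter fusions lose activation.

3. Express both at controlled levels in your knockout cells, beside wild type and kinase-inactive D384A.

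4. Compare vehicle with 10 µM CCCP, starting at three hours. Confirm depolarization by OPA1 cleavage, and take basal PINK1 cleavage as evidence of import.

5. Blot separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Divide each by a mitochondrial loading control, then by the corresponding value for depolarized wild type.

6. If the controls work, read the patterns. Abundant, uncleaved PINK1 without phospho-ubiquitin is expected for your fusion. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest defective substrate recognition. Reduced accumulation with neither phosphorylation signal suggests a catalytic or helix interface defect. On blue native PAGE, interface defects deplete the roughly 700 kDa PINK1–TOM complex more severely than D384A does.

Results from different labs are mixed, and this prediction rests on blots of one anchor in one cell background, so check it in your line. Weak activity remains possible, and TOM may not always be required. If you see a signal, titrate the inducer and compare phosphorylation with Parkin recruitment at each level.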